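A low immunoassay reading might persuade you that a protein is scarce. Yet an assay calibrated on one variant can badly underread its relative, possibly because the capturing antibody alters the site that the detecting antibody needs.

Likewise, pale phloroglucinol staining suggests that a flower's anthers lack lignin, their wall stiffener. But the dye mainly sees one building block, so it can overstate the loss, probably when composition changes. Both tests turn a difference of form into a shortage.

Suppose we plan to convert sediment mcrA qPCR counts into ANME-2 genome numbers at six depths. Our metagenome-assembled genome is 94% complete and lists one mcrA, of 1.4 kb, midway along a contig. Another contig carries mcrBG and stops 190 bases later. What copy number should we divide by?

Our divisor comes from a detector too. Software that recognises whole genes can overlook a stump, as the dye overlooks altered lignin. If those 190 bases begin another mcrA, and our primers amplify both, dividing by one doubles the population.

In ANME-2 that is only a suspicion. In related ANME-1, however, a lone short mcrA can be a truncated second copy, while the operon copy survives as an unannotated scrap. So inspect the short gene's neighbours for XerC/XerD-type integrases, and search the raw DNA after mcrG against full-length McrA in six frames. If both sequences cover the same reference positions with different neighbours, count two probable loci, and check which your primers amplify before dividing.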